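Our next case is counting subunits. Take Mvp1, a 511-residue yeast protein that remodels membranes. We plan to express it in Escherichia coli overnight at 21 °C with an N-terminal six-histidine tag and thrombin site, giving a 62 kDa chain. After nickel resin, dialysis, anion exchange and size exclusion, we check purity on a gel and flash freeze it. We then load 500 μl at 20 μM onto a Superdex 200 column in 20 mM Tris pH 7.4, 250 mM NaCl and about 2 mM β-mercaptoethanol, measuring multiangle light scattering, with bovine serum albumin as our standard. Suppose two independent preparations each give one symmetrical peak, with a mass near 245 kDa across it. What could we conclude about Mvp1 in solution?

Light scattering, combined with a concentration measurement, gives mass independently of shape, so an elongated membrane-remodelling protein will not mislead you as it could by elution volume alone. Your 245 kDa divided by 62 kDa is 3.95. Three or five chains would give 186 or 310 kDa, requiring an error of over 20%, whereas a calibrated measurement is usually good to roughly 5%.

Could that be an average of smaller and larger species? An exchanging mixture would generally give a skewed peak, with mass falling as the concentration drops on its flanks. A symmetrical peak with a constant, nearly integral subunit number makes this unlikely.

I would also consider whether the tag or purification created the assembly. Histidine tags can associate through stray nickel, but this would have to convert essentially all the protein into one defined species and persist through dialysis, anion exchange and two sizing runs. Metal bridging or freezing damage would more likely give mixtures or aggregates, and your salt and reductant discourage nonspecific electrostatic sticking and disulfides. Two preparations made the same way cannot strictly exclude a tag effect, but nothing here points to one.

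You could conclude that purified Mvp1 is a homogeneous tetramer in this buffer, stable at the concentrations across the peak, roughly a few micromolar after column dilution. How the four chains are arranged, and whether they stay together on membranes or at cellular concentrations, are separate questions.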